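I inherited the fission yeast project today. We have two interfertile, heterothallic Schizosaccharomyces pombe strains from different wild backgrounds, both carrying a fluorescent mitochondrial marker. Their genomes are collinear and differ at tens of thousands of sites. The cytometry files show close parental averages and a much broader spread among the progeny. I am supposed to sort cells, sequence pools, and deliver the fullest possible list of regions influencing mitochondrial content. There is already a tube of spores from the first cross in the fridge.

It is tempting to germinate that tube and start sorting. But the broad spread suggests that each parent has both raising and lowering alleles, and those spores carry long parental blocks. A block containing one of each could look neutral however often I sorted it.

How much would I miss? With neighboring effects a and b, I see a + b(1 − 2R). For close loci, the recombinant fraction R after n meioses is about r(n + 1)/2, where r is the single-meiosis value. If r is 0.04 and the effects are equal and opposite, I see 8% of the true effect now and about 16% after three meioses. Shorter blocks should also tighten my intervals.

So my first job is to germinate the spores, let them mate at random in bulk, harvest new spores, and repeat that cycle. I'll keep numbers high and apply no selection, since I could otherwise lose an allele before it escapes its neighbor.

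Then I need over a million haploids of one mating type. I'll correct fluorescence for cell size and take about 100,000 cells from each 5% tail. Ideally each pool gets two further sorts in its own direction, with about 20 hours of recovery before each. Those go first if the schedule slips, because they mainly boost peaks that recombination has already uncovered.

I'll sequence both tails and samples from before and after a sort that disregards the marker. Each variant gets G = 2Σ O ln(O/E), using observed and expected allele-by-pool counts, with the sign of the frequency difference. After tricube smoothing, starting at 40 kb, I'll call maxima and minima and raise the cutoff until control peaks number at most a tenth of experimental peaks. An independent replicate must overlap better than shuffled positions do.

This approach comes from budding yeast, and labs' experiences differ. I'll hold back part of the original tube and map it in parallel to see whether I gained anything.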